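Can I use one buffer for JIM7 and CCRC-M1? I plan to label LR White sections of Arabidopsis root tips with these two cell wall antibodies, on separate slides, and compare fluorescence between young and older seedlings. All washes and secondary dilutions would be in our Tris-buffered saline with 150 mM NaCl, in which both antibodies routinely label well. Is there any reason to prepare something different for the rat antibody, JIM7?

Keep your Tris-buffered saline and use it for both antibodies. The time to think about a separate buffer is when a protocol calls for 500 mM NaCl, as CCRC protocols often do. With that much salt in the washes, rat LM and JIM antibodies bind less consistently to Arabidopsis LR White sections. Yours contains only 150 mM and already works with JIM7, so your slides never meet that condition. Process both seedling ages together, photograph them at the same exposure for each antibody, and go ahead with the comparison.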